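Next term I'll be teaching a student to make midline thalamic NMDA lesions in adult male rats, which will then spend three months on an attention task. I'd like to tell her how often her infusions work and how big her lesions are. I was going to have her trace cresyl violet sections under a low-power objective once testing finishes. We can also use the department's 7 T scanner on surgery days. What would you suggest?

Tracing cresyl violet at the end gives her feedback three months late, and only about half the volume that NeuN staining would show. Glial staining could be hiding the true edge, or living neurons could be losing NeuN and enlarging the apparent lesion, and neither account has the stronger claim.

For prompt feedback, take a T2-weighted scan an hour after each operation. A clear bright region marks success, and a faint or missing one most likely marks failure. Tell her that the patch is temporary oedema, around five times the eventual lesion and too changeable to convert into a size.

For size, have her add up NeuN-free areas and multiply by the distance between sampled sections.

Not every lab gets the same results, so she should scan her first NMDA and vehicle rats again at 24 hours, trace both stains blind on adjacent sections, and look closely for neurons wherever the outlines part. Test any cutoff on her next batch. Judge her success rate by scan and her lesion sizes by NeuN.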